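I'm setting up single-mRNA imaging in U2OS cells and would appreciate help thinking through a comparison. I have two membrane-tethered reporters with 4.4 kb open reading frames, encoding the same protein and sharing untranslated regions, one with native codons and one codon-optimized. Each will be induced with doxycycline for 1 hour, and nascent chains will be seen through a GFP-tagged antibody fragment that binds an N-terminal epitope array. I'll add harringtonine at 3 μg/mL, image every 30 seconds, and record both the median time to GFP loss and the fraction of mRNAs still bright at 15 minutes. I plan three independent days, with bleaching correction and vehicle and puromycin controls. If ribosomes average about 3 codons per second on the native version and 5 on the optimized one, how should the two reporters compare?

Let's start with the distance, which is about 1,470 codons. Harringtonine traps newly initiating ribosomes, so a spot goes dark when the last one already elongating finishes. At 3 codons per second we get about 490 seconds, and at 5 we get about 290. Drug entry adds roughly a minute to both.

Could the drug itself stall elongating ribosomes? With perhaps 10–20 per message, arresting even a few percent would leave many spots lit, so we should consider it. But harringtonine binds in the A-site cleft of the peptidyl transferase center and acts poorly once a ribosome carries an established nascent chain. At this ordinary runoff dose, we expect elongation to continue. The reporters also make the same peptide, so rare drug-induced arrests should give both a small tail without erasing the gap.

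We might also lose spots early because the faster reporter, at equal initiation, carries only about 60% as many ribosomes. However, the last ribosomes carry complete epitope arrays, and successive ones finish roughly 20–30 seconds apart. Missing the final one or two would advance both times by under a minute, which is small against a gap exceeding three minutes.

So we expect median GFP loss at roughly 8–9 minutes for the native reporter and 5–6 minutes for the optimized one, a difference of six or seven frames. By 15 minutes, both should be almost entirely dark. The median will show the speed difference, while any spots still bright will reflect rare prolonged stalls, whose frequency the average speeds don't predict.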